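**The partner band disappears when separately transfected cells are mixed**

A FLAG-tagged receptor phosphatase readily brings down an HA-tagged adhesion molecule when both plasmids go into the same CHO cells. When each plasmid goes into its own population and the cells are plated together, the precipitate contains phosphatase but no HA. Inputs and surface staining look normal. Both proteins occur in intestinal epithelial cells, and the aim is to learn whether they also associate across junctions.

**Possible cause.** The phosphatase may capture a neighbour's adhesion molecule only when its own membrane also contains that molecule. Repeats and crosslinkers cannot replace an absent component.

**Remedy.** Check the host cells for endogenous partner. Make a second partner construct with a cytoplasmic V5 tag that spares binding motifs. Transfect one population with phosphatase plus V5-partner, and the other with HA-partner alone. Mix after 24 hours, culture for 48 more, precipitate FLAG and probe for all three tags. Score only HA, since V5 could come from the phosphatase's own cell.

**Controls.** Run the original mix alongside. Also run the new mix without phosphatase, with empty-vector neighbours, and as separate cultures combined after lysis.

**Interpretation.** HA divided by recovered FLAG must exceed the last two controls, and the phosphatase-free lane must be clean. A band that requires V5-partner supports a complex between cells that needs partner on the phosphatase side, possibly as a bridge. If neither mix works, record the association as undetected. Evidence for this cause is limited, so let the paired mixes decide whether it applies.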